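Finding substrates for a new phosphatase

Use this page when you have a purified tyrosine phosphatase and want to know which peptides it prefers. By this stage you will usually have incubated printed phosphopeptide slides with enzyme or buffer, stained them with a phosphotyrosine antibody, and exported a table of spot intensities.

A spot glows when antibody reaches its phosphotyrosine. It dims if the phosphate leaves, but also if protein covers it or a contaminant damages the peptide. Record dim spots as candidates until you finish these steps.

1. Include a concentration-matched catalytic mutant to test dependence on catalysis, scoring well-stained spots as 1 − treated/buffer. Mutant hits can outnumber wild-type hits. Examine overlaps, which may be trapped substrates.
2. Confirm protection by 100 µM orthovanadate and separately by 600 µM phosphopeptide. This implicates the active site but cannot distinguish binding from turnover.
3. Stain for the enzyme, because this locates retained protein.
4. Strip enzyme and buffer slides before phosphotyrosine detection, using 6 M then 3 M urea for 20 minutes apiece, then water. Recovery reveals masking.
5. Follow soluble hits, a random non-hit and a known substrate by HPLC, stopping timed aliquots with 1% trifluoroacetic acid. Product formation is what establishes dephosphorylation.
6. Compare kcat/KM with related enzymes, because even the top peptide may be poor. If so, consider non-protein substrates suggested by structural relatives.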